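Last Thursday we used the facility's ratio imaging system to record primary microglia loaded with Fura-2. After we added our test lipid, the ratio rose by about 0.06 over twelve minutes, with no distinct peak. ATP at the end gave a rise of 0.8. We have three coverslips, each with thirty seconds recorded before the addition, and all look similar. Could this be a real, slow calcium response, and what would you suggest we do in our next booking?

It could be real, but these recordings can't separate it from drift. The 340 and 380 signals can fade at different rates, so the ratio can climb with no change in calcium. Thirty seconds is too short to reveal a slope of 0.005 per minute, and bleaching, dye leakage or warming would also repeat across coverslips. The ATP response shows that the cells can respond, but doesn't validate the slow rise.

Before the booking, plot the background-subtracted 340 and 380 signals separately. A rise at 340 with a fall at 380 supports calcium, while both falling suggests bleaching or dye loss. Check an empty region too, since lipids and carriers can fluoresce.

Next time, record five to ten minutes of baseline, twelve minutes of treatment, a washout and then ATP. Alternate lipid and vehicle coverslips, at least three each, matching solvent, any BSA and time since loading. One frame pair every ten seconds is enough until the ATP. On an extra coverslip, pause illumination for two minutes during treatment, as bleaching should stop while a real rise continues.

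If a quiet baseline drifts, fit an exponential to the pre-addition ratio alone, since later frames may contain real signal, then extrapolate it and divide it out. Check that this leaves vehicle traces flat. Compare the change in slope after addition between groups, treating coverslips as replicates.

If lipid exceeds vehicle, repeat on independent cultures with several concentrations, and use calcium-free buffer to test for influx. Lipids can make membranes leaky, so watch for abrupt dye loss and finish with propidium iodide. If vehicle climbs equally, you have no detectable response at that dose.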